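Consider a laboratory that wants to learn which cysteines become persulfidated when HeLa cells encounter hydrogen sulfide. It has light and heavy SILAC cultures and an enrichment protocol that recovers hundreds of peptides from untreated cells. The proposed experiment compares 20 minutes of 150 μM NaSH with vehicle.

First establish that the treatment produces a measurable response. Sulfide cannot directly modify reduced thiols, and a brief pulse can leave almost no sites increased, even where polysulfide or hours of slow-release donor raises most. A long peptide list proves little, since untreated cells supply one too.

Pilot NaSH against vehicle in your own cells and assay, alongside 200 μM Na₂S₄ for 30 minutes. Divide each treated/vehicle ratio by the median ratio of non-cysteine peptides in the unenriched input. Centering the enriched peptides would erase a broad increase.

Then compare the distributions. If NaSH shifts upward, proceed. If only Na₂S₄ shifts, the assay works and the pulse caused no detectable induction. Explore other sulfide doses and durations, or use polysulfide to map susceptible sites. If neither shifts, troubleshoot reagents, enrichment, and normalization.

Results differ between laboratories. Sulfide salts can clearly raise total persulfidation in some cells over 1 to 24 hours, and the reason for the difference is untested. Check a flat result by measuring total persulfidation in identically treated cultures.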